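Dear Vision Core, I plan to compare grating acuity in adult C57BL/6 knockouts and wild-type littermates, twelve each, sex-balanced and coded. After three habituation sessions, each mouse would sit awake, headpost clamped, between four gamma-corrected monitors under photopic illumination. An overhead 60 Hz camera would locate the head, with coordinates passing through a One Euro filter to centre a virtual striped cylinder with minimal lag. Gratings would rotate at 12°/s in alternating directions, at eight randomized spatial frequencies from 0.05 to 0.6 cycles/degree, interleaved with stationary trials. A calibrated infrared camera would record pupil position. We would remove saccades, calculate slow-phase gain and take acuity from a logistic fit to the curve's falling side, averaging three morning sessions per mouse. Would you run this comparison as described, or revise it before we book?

Picture what the mouse can do in this rig. Its head is clamped, so it follows the grating with its eyes, and we measure the optokinetic reflex. Restraint would defeat an assay scored from head turns, but you record the pupil and calculate slow-phase gain, so the readout suits the preparation.

Does the stimulus suit these animals? C57BL/6 mice are pigmented, and photopic light should keep their pupils small enough to track well. Their reflex acuity is roughly 0.4 to 0.5 cycles per degree, so your range should capture the falling side. Gain at 12°/s will be well below one, but should be measurable. Temporal frequency rises with spatial frequency at fixed speed, although both genotypes face the same conditions. A motor defect could also lower gain, but the coarse gratings would help us distinguish a general reduction from a selective loss of fine vision. Stationary trials give us the drift floor, and habituation should limit struggling.

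Now we come to the overhead camera. Live head tracking comes from testing freely moving mice, where the cylinder must follow the animal to hold spatial frequency constant. Here the headpost already does that job. Any change in the reported position will be camera noise, or whisking, grooming and body movement mistaken for head movement. The One Euro filter suppresses small jitter well, but deliberately smooths less when coordinates move quickly, so a sudden tracking error could reach the screens. As a rough estimate, a one-millimetre error at twenty centimetres shifts parts of the pattern by 0.3 degrees, about a sixth of your finest cycle. Such errors may be rare, but the loop has no real movement to correct in return.

I would make one revision before booking: remove the live head tracking and its filter, and fix the cylinder's centre at the measured midpoint between the eyes. I am confident that this loses nothing and removes a small risk of unintended stimulus motion. The rest can run as described.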